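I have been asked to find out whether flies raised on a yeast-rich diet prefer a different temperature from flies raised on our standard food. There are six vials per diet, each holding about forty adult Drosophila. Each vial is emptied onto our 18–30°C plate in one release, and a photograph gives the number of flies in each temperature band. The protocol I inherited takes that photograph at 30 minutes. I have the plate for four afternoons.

The usual approach is to wait half an hour, and its flaw is a long queue while preference climbs through the day. That wait is wasteful when flies are tested singly, since a lone fly settles in about three minutes and one reading then will do. Mine, however, go in forty at once. The customary duration was meant for groups, and quick settling alone doesn't justify shortening it. I'll keep the 30 minutes, run three vials in the same two hours each afternoon, alternate diets, and compare the vial means.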